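A protein that is built but never delivered can pass for one that doesn't work. In the yeast Komagataella phaffii, the nuclease MAD7 edits poorly when given the nuclear import signal that suits Cas9. A signal from the yeast's own Set7 protein usually works far better, possibly by improving delivery, though that explanation is untested.

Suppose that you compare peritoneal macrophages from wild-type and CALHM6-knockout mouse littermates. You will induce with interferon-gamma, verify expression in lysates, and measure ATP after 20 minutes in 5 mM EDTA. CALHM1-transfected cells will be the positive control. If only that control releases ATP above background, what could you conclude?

Notice that one protein's success is being used to vouch for another, whose transport may differ and leave it out of action.

| Role | Yeast | Macrophage assay |
|---|---|---|
| Trusted precedent | Cas9 | CALHM1 |
| Apparent failure | MAD7 | CALHM6 |
| Unverified destination | Nucleus | Cell surface |

Concluding that CALHM6 cannot support release would underestimate it. You could say only that this trigger is insufficient.

Remember that brief calcium removal yields no detectable ATP release from even well-expressed CALHM6, probably because it stays inside until recruited. Unlike the yeast remedy, this one changes the cell's state and leaves the protein alone. Give resting macrophages 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156, an inhibitor of ATP breakdown, in normal calcium-containing medium. Let ATP build up for three hours, then compare the genotypes' increases over inhibitor-only controls.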